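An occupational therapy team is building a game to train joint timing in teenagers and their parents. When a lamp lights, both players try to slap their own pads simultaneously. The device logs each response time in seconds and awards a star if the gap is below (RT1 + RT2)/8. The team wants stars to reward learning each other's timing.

**Can players earn stars while ignoring each other?** Yes. Full-speed reactions are naturally similar, so racing often wins.

**What should change?** Narrow fast margins smoothly. Use A = (exp(RT) − 1)/2.5 for times under 1.6 s and A = RT otherwise, awarding stars when the raw gap is below (A1 + A2)/8. Explain that responding quickly makes the game harder, but reveal neither formula nor breakpoint.

**Is that sure to work?** No. Racing still sometimes wins, and findings elsewhere are mixed. Check that families asked to coordinate outscore families asked to race.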